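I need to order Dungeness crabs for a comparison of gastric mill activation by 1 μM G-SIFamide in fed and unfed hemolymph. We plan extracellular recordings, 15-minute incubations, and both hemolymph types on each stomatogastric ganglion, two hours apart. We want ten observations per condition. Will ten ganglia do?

That count assumes a second challenge is as good as a first. But an exposed system often answers more weakly. In chronically stressed knockout cells, standard stress markers can look normal while a sensitive reporter shows activation, possibly because feedback damps them. My second applications could be similarly muted, shrinking any feeding difference.

In Cancer borealis, one such exposure suppresses gastric mill activation for hours, cause unknown, while pyloric acceleration survives. I can only suspect this in Dungeness crabs, but I'll budget for twenty ganglia, each randomized to a single exposure, plus a few for a pilot. There I'll repeat my strongest treatment after washing and score prolonged inferior cardiac bursts, since alternation of the gastric neurons may be unreliable. I'll reuse ganglia only if that response returns in full.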